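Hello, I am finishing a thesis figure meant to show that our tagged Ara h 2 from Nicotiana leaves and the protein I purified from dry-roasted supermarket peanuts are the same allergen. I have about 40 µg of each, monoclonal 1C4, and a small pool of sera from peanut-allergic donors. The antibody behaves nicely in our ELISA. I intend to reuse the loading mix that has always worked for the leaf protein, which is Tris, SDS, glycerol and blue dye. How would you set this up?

Add DTT before you run it. Without reduction, 1C4 may leave your peanut lane completely empty while the leaf protein develops normally. Your earlier blots and ELISA cannot rule that out.

Make your 4× mix with 300 mM DTT, 200 mM Tris at pH 6.8, 4% SDS, 40% glycerol and trace bromophenol blue, plus a DTT-free batch for comparison. Combine three parts of each protein with one part of each mix, and hold at 95 °C for 10 minutes. Run 2 µg per lane on three gels, spacing the two treatments apart.

Use one for Coomassie and transfer two to nitrocellulose. Probe the first membrane with 1C4 (1:1,000), alkaline phosphatase anti-mouse (1:5,000) and BCIP/NBT, and the second with your sera (1:10) and anti-IgE.

Base the figure on the reduced lanes, where you should see two peanut isoforms at roughly 16–18 kDa and the tagged protein just above. An unreduced lane that stains and binds IgE but not 1C4 points to failed recognition. Its cause is unknown, so avoid attributing it to roasting, and do not compare amounts by 1C4 intensity.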